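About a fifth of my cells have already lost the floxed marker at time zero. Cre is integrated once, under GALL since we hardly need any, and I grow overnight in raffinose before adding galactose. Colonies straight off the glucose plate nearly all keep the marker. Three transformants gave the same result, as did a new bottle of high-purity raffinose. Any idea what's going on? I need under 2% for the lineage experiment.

GALL is most likely leaking Cre during the raffinose overnight. Glucose represses the promoter, but in raffinose silence depends on Gal80 inhibiting Gal4. GALL, although much weaker, leaks more there than full-length GAL1, probably because it lacks one of the paired Gal4 sites needed for full repression. Because excision is permanent, even a trace of Cre steadily accumulates marker-free cells. Your controls argue against a bad clone or contaminated sugar.

I would try these in order:

1. Put Cre under single-copy, full-length GAL1, even though you need little. Shorten the galactose pulse if output is excessive.
2. Maintain either strain in 2% glucose, keeping cells in log phase and selecting for the marker if possible. While you rebuild, wash twice and transfer straight to 2% galactose without selection. Induction may lag by hours, so run a pilot time course.
3. If that lag is unacceptable, insert only two to four hours in raffinose. Keeping selection on until induction stops early recombinants from expanding, though it won't remove them.
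4. If you still exceed 2% or need sharp timing, use Cre fused to an estrogen-binding domain and induce with about 1 µM estradiol. The fusion can leak too, so keeping it under GAL1 control gives you two layers of protection.

To confirm the cause, sample a glucose culture at 0, 2, 4 and 8 hours after moving it to raffinose, and again next morning. Plate on YPD, then replica plate to score the marker. Rising loss confirms the leak and shows your usable window. Count at least 500 colonies per sample to distinguish 1% from 2%. Repeat with the GAL1 strain, including an uninduced control at your final time point, since it may still exceed 2%.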